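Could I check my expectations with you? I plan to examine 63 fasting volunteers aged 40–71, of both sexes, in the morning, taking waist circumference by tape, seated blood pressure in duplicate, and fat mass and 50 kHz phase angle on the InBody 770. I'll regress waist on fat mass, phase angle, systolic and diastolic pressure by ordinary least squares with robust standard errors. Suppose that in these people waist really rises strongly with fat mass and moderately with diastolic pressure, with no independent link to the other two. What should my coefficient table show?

The first thing I would check is the overlap between your two pressures. They typically correlate at roughly 0.6 to 0.7, giving variance inflation factors around 1.6 to 2 and widening their standard errors by about 25 to 40%. That costs precision without biasing the coefficients. Serious instability would need a correlation near 0.9, which is unlikely at ages 40 to 71, when arterial stiffening makes pulse pressure vary considerably. With 63 people, a diastolic partial correlation of 0.35 would give a t value near 2.8, whereas 0.2 would often be missed.

Fat mass and phase angle also come from the same instrument, so a hydration error could move both, and it would not cancel against the tape measurement. To give phase angle a convincing false coefficient, however, that error would have to be substantial beside the real spread in fat mass. With fasting morning measurements, errors of roughly a couple of kilograms against a standard deviation nearer ten should leave little distortion.

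Finally, men tend to have both higher phase angles and larger waists at a given fat mass, so phase angle can stand in for sex. Your supposition of no independent link in these people excludes that if it describes the pooled group. If you meant it only within each sex, a positive coefficient of very roughly a few centimetres per degree could appear, so I would also fit a version including sex.

On your supposition, the table should show a clearly positive fat mass coefficient, very roughly 1 cm per kilogram, with the largest standardized effect and a very small p value. Diastolic pressure should be positive, weaker and probably significant, with a relatively wider interval. Systolic pressure and phase angle should be near zero with intervals spanning it, even if systolic pressure correlates with waist on its own.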